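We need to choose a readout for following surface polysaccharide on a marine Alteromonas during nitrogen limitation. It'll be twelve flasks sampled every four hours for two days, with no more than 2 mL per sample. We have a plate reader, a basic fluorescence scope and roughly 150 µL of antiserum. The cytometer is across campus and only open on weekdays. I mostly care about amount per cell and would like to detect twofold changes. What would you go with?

I'd fix samples as you collect them, then stain and run them together on the cytometer on a weekday. Flow measures signal per cell and should resolve twofold changes, whereas normalizing to OD can mislead as nitrogen limitation alters cell size and composition.

Fix 1 mL directly in its medium with 2% formaldehyde for 20 minutes, wash once gently in filtered artificial seawater, and refrigerate. Stain about a million cells in 50 µL, followed by a fluorescent secondary and a compatible DNA dye. At 1:200, your 156 samples need about 40 µL of serum, leaving enough for titration and repeats. Record median singlet fluorescence and scatter, with a shared reference sample and a no-primary control on each plate.

Run a pilot first, because formaldehyde doesn't reliably anchor polysaccharide. Compare fresh cells with fixed ones stored for your longest delay, using both replete and starved cultures. Check that doubling the serum barely increases the brightest signal.

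If storage loses signal, stain at each time point and measure a few hundred cells on your microscope at fixed exposure, accepting much more work. If cytometer access falls through, use whole-cell ELISA with a dilution series, normalized to cell counts. Either way, freeze supernatant from the spare milliliter so you can later distinguish shedding from reduced production.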